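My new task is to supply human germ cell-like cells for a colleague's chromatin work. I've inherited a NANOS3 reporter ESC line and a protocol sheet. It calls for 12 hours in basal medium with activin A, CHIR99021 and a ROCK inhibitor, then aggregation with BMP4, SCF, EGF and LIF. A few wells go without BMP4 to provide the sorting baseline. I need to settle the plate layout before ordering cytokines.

Could the wells without BMP4 turn out to be the productive ones? That can happen in some lines when preinduction has already supplied BMP4 together with a WNT agonist, after which more becomes inhibitory. My sheet has the WNT agonist, but there is no BMP4 in those 12 hours. These cells still need it at aggregation to be specified. I'll order the full amount, give the production wells the standard dose, and keep the few untreated wells as my negative control for the sort.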